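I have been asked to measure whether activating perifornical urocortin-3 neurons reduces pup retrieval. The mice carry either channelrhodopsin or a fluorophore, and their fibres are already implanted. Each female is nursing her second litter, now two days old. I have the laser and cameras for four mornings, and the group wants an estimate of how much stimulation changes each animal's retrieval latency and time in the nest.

I will record unstimulated baselines first, so that each female has her own reference, and then compare light and no-light sessions in counterbalanced order.

I did consider whether the baseline itself could do harm. It can in pup-naive virgins, where an unstimulated first encounter may establish parenting that these neurons no longer override. For them, I would stimulate at the first meeting and run ON, OFF, ON. These females, however, are raising their second litters. Their parenting is already established, and there is no first encounter left to protect.

After tether habituation, I will use two mornings for baselines and two for the counterbalanced tests. Fluorophore controls will get the same schedule and light, which also accounts for the pups growing older. I will keep test length fixed, stop at any bite, and censor latencies when a mother fails to retrieve. Then I will compare the light-related change between groups and check locomotion, expression and fibre placement. Whatever I find will describe experienced mothers, and I will report it that way.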